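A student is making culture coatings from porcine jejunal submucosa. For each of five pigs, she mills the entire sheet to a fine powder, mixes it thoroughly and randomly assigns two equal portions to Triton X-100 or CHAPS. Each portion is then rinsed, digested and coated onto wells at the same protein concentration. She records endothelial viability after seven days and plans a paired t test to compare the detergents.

**When can two samples from one intestine give a misleading detergent comparison?**

They can mislead when a lengthwise cut gives one detergent smooth tissue and the other wrinkled tissue. Region can influence endothelial survival more than detergent does.

**Could that happen here?**

No. Each sheet was milled and mixed before division, so both portions contain the same blend.

**How should she proceed?**

She should run her paired test as planned. She averages replicate wells, takes Triton minus CHAPS for each pig, and reports the mean of the five differences with its confidence interval.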